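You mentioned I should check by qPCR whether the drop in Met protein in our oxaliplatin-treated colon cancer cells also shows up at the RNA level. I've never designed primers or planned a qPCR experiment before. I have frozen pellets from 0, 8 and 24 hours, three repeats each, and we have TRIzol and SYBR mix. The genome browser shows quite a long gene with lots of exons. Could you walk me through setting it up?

Extract all nine samples together, make cDNA, and measure MET against two reference genes. The gene's length doesn't matter, because you only amplify about 100 bases of the spliced message.

- Order primers first. Enter the human MET RefSeq mRNA (assuming a human line) into NCBI Primer-BLAST. Request a 70 to 150 bp product, melting temperatures near 60 °C and a primer spanning an exon junction to avoid genomic DNA. Choose two pairs in exons shared by the main transcripts, avoiding exon 14, which can be skipped. PrimerBank is a good alternative for ready-made designs.
- Order reference primers too. RPLP0, TBP and HPRT1 are reasonable candidates. Oxaliplatin can shift housekeeping genes, so keep the two steadiest, ideally varying by under half a cycle.
- Add 1 mL TRIzol directly to each frozen pellet and follow its protocol in a fume hood, staying clear of the interphase. Aim for an A260/280 of about 1.8 to 2.0, then treat with DNase.
- Reverse transcribe 1 µg per sample using a kit with random primers, which you'll need to buy. Include controls without reverse transcriptase, and dilute the cDNA tenfold.
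- Test each primer pair on five fivefold dilutions of pooled cDNA. You want 90 to 110% efficiency and one melt peak.
- Run triplicate 10 µL reactions containing 5 µL of 2× SYBR mix, 300 nM of each primer and 2 µL cDNA, plus water controls. Typical cycling is 40 rounds of 95 °C for 15 seconds and 60 °C for 60 seconds, after your mix's activation step. Keep all samples for each gene on one plate.

Subtract the mean reference Ct from the MET Ct to get ΔCt, then subtract the 0 hour value to get ΔΔCt. Fold change is 2^(−ΔΔCt). Do statistics on ΔCt, using your three biological repeats.

Falling RNA suggests reduced transcription or message stability. Steady RNA points towards reduced translation, or degradation or shedding of the protein.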